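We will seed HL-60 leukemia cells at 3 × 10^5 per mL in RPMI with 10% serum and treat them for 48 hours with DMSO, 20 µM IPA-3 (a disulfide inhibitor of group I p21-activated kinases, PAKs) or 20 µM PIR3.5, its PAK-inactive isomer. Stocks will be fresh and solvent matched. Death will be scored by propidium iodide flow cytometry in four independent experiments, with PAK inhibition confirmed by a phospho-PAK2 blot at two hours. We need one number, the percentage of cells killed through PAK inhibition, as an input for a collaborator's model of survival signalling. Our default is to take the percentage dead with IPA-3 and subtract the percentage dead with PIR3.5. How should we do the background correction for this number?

Your solvent matching and fresh stocks cover vehicle effects and degradation in storage, so I would look first at the arithmetic. Cells killed by background toxicity cannot also be killed through PAK. If the two causes act independently, the correction is 100 × (I − P)/(100 − P), where I and P are the percentages dead with IPA-3 and PIR3.5. For example, 60% and 20% would give 50%, against 40% by subtraction.

Both calculations, though, assume that PIR3.5 reproduces all of IPA-3's toxicity apart from PAK inhibition. Being a PAK-inactive isomer does not ensure that. These are reactive disulfides, and moving the substituents can change their reactions with serum, glutathione and other proteins, as well as how much enters cells. The chemistry that lets IPA-3 modify PAK may also let it hit targets that PIR3.5 spares. At 20 µM for 48 hours, that could account for much of the difference in death.

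Independence is doubtful too. Thiol stress might kill cells only once PAK survival signalling is lost, so even a perfectly matched control could leave you counting deaths that PAK inhibition alone would never cause. Your two-hour blot can show that PAK was inhibited, but not why cells later died. Low death with PIR3.5 would not settle this either, and further replicates would only make the ambiguous difference more precise.

No background correction of these three arms can therefore give the number your collaborator needs. Report them as compound effects, and estimate the model input with a non-disulfide group I PAK inhibitor, such as G-5555, at the lowest dose that keeps phospho-PAK2 suppressed. Apply the formula above with DMSO as the background, and pass the result on as PAK-dependent killing only if genetic depletion of the expressed group I PAKs gives broadly consistent death.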